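A measurement that responds to several things will overstate any one of them if it is read as that thing alone.

Cell biologists estimate maximum glycolysis from how quickly drug-treated cells acidify their medium. Even cells given no sugar show some acidification, probably through overestimation or an unidentified acid source. Assigning it all to glycolysis can exaggerate their capacity.

Seaweed chemists meet the problem on the balance. They add calcium to a mild extract and weigh the solids as the polymer alginate, although other polysaccharides come down too. The less alginate there is, the more misleading the label.

**Exercise**

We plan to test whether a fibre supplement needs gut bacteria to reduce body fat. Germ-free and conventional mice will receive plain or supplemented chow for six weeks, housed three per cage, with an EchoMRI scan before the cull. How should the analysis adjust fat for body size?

**Solution**

Before adjusting an outcome, ask what it contains, because scaling cannot remove a foreign contribution. Here the contents of the huge germ-free caecum act like the background acid or the extra solids: EchoMRI counts an unpredictable share as fat. That could blur a response and make bacteria seem necessary.

Unlike sugar-free wells, caecum-free carcasses offer no useful estimate of the background, since removal raises fat readings in conventional mice. Correcting body weight alone also leaves the faulty reading intact.

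Change the primary outcome to interscapular brown, inguinal and visceral depot weights, dissected blind after someone else has removed and weighed the caecum. Model each depot on colonisation, diet, their interaction and size. For size, use live lean mass, which remains usable, or body mass minus the full caecum.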